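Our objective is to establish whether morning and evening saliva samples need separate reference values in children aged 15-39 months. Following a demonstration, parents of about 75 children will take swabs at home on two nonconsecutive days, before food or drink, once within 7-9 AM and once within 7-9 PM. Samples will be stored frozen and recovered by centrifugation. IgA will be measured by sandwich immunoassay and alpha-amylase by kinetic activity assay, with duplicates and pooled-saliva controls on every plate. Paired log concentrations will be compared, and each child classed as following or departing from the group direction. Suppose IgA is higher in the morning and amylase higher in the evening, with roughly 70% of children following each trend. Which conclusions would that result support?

These methods were largely developed on adult saliva, and they assume adequate volume, a clean mouth and known timing. Toddlers give smaller volumes, so swab retention matters more, and some still breastfeed, which can add IgA. However, using the same swabs at both times and sampling before feeding limits both effects. Amylase is normally readily measurable by this age.

Timing is looser at home, but your samples remain 10 to 14 hours apart. Both proteins can change quickly after waking, so variable timing will add scatter and may flip some children's direction. To manufacture the group pattern it would need a systematic bias beyond the morning and evening conditions you want to compare, which is unlikely.

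Your result would support opposite daily patterns at group level, with IgA higher in the morning and amylase higher in the evening, and therefore comparing samples with reference values from the same collection window. How much separate limits improve interpretation depends on the shift relative to the spread between children, so report both. The 70% figure describes a majority tendency. It does not show that the other 30% have abnormal or reversed rhythms, since ordinary daily variation readily produces such departures.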